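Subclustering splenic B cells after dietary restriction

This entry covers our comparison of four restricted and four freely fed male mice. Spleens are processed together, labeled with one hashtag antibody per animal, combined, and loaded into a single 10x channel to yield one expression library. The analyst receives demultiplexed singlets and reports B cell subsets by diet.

1. Confirm the layout. When conditions occupy separate libraries, genes such as Cmss1 and Cdk8 can shift across unrelated cell types and mimic a condition-specific state, warranting exclusion beside Gm42418 and Malat1. Here both diets share one library, so no between-library screen is needed.

2. Select variable features with the routine exclusions, then run PCA and cluster as usual, because any library-wide distortion applies to both diets.

3. Compare subset proportions per mouse, because the hashtags identify the biological replicates.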